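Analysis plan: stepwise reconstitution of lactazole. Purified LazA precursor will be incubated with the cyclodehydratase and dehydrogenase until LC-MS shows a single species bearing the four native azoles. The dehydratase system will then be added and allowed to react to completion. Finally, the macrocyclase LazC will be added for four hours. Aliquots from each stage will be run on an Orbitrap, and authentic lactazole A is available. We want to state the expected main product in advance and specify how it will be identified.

**Prediction.** We expect mainly Dha4-lactazole, 18.011 Da below native, at m/z 692.20 (2+), with lactazole A as a minor product. A correct azole intermediate might suggest a native outcome, but it still has five free serines available to the dehydratase. Because LazC is withheld until dehydration is complete, all five should react, including the one that normally survives.

A product 18 Da above native is expected under a different schedule, in which dehydratase and LazC are added together after azole formation. The serine skipped under those conditions will be treated as slow, and counted as reacting in ours.

**Linear intermediates.** We will verify a loss of 80.104 Da for four azoles. Before adding LazC, we will measure the further loss. Five dehydrations correspond to 90.055 Da and the native four to 72.044 Da. Any additional loss will prompt a check for threonine dehydration.

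**Product calculation.** The neutral macrocycle mass will be the measured modified precursor mass minus the leader amide minus 18.011 Da.

**Chromatograms.** We will extract m/z 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. Extracting only the native ion could make efficient cyclization look like a poor reaction. We will also extract the leader amide and a range of ±100 m/z around the 4+ precursor to detect stalled material.

**Identification.** Extra or missing dehydrations will be located by MS/MS. A native assignment will require agreement with the standard in both retention time and fragmentation.

**Schedule controls.** One control will receive dehydratase and LazC together after the azole step. Another, expected to give native product, will contain everything from the outset: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

**Limits.** Peak areas will be treated as semiquantitative. Competition between dehydration and ring closure will be presented as an inference, and conclusions will be restricted to this precursor.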